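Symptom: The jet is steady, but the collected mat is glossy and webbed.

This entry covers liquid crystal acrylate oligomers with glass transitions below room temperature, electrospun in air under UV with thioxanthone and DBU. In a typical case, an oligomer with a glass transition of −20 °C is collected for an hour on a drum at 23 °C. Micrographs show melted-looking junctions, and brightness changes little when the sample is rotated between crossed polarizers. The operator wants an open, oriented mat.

A quick diagnosis would blame excess heat and call for a chilled drum, which may move the process in the wrong direction. These fibers look melted because they keep flowing until they crosslink. Moderate warming can improve both definition and alignment, probably because propagation is faster, reactive ends are more mobile and oxygen inhibits less. Work toward earlier gelation as follows.

1. Measure the clearing point of the uncured oligomer, and treat it as a precautionary ceiling.
2. If that ceiling allows, warm the drum surface to about 50 °C with an infrared lamp. This is the main change. The chamber should remain near 26 °C.
3. Check for about 0.4 W/cm² of 365 nm light at the drum and a surface speed near 8 m/s.
4. Verify that thioxanthone is at 8–16% and DBU at 12–20% of oligomer mass.
5. Obtain spinnability by branching short diacrylates with a tetrathiol, since long linear chains dilute the reactive ends. Keep R, twice the molar ratio of tetrathiol to diacrylate oligomer, under 0.5. Start around 0.3 g/mL in chloroform.
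6. Run the same batch with and without heating, and wash both mats in dichloromethane. Examine the junctions by electron microscopy and the birefringence by polarized microscopy. A mat must pass both checks.
7. If shape recovers but alignment does not, calculate the theoretical crosslink density, (4 − 3R)/(2Mn + RM), from the precursor molar mass Mn and tetrathiol molar mass M. Adjust precursor length toward roughly 1 mmol/g. Shorter precursors need more branching and a more concentrated solution, and overly dense networks barely actuate.
8. Confirm the repair with X-ray scattering and thermal cycling without a load.

This remedy has only qualitative support in one chemistry. The best temperature is unknown, chilling is untested, and the lamp may also help by drying the fibers. Warming may not help materials that vitrify on landing, clear at low temperatures or already cure quickly under nitrogen.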